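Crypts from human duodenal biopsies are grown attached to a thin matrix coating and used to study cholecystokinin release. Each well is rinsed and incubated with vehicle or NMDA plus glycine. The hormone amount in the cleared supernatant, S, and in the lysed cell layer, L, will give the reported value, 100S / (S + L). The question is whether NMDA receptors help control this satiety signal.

Let a well contain hormone T and secrete a fraction f, so S = fT. If a fraction d of the cells detaches late in the incubation and is discarded, L = (1 − d)(1 − f)T. The reported percentage becomes

100f / [f + (1 − d)(1 − f)].

For small f, this approaches 100f / (1 − d). Losing a third of the cells therefore mimics nearly 1.5-fold stimulation. Loss during rinsing instead reduces T and weakens the signal.

The buffer must consequently hold d near zero. Removing Mg²⁺, the usual way to unblock NMDA channels, can rapidly detach established crypts despite calcium, probably by weakening integrin binding. Tolerance in GLUTag cells places no limit on d in crypts.

It follows that rinses should contain 1.2 mM Mg²⁺, as should stimulations unless less is proven safe. Because the evidence is one unquantified observation, estimate d yourself as 1 − (final count / initial count) in fixed fields after complete runs at 1.2, 0.6, 0.3 and 0.1 mM. Select the lowest level matching 1.2 mM in attachment, LDH leakage, and basal and forskolin/IBMX-evoked release. Some block persists, so a null result remains inconclusive.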